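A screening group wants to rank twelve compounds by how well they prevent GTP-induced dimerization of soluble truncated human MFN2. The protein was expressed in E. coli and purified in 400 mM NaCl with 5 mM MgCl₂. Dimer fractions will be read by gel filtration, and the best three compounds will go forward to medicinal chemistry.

**What would a hasty ranking get wrong?** Real blockers could look inactive, because this protein retains bacterial nucleotide and is mostly dimeric before GTP is added.

**How should it be remade?** Omit magnesium while using 1 M NaCl for lysis and Ni-NTA, then 800 mM for overnight dialysis. These conditions favor nucleotide release. Introduce 5 mM MgCl₂ and 150 mM KCl only at gel filtration.

**When can screening begin?** Begin once light scattering shows monomers near 50 kDa and HPLC of a denatured aliquot shows no GDP or GTP.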